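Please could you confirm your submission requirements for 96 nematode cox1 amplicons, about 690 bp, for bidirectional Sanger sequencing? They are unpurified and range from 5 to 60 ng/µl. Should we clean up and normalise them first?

Yes, clean up and normalise them, unless you're ordering that as part of the service. Leftover primers and dNTPs spoil reads, and a twelvefold concentration range gives uneven signal. I can't confirm your provider's own requirements, but these are typical.

- Check for a single band on a gel, then use exonuclease I and alkaline phosphatase, usually for 15 minutes at 37 °C and 15 at 80 °C. Beads at 0.8 times the sample volume are better for primer dimers, while extra bands need gel extraction.
- Quantify by fluorescence or against a mass ladder, since absorbance is misleading after enzymatic cleanup.
- Dilute to about 5 to 10 ng/µl and supply 10 to 15 µl per direction. Each reaction needs roughly 10 to 20 ng. Reamplify or concentrate anything that falls well below 5 ng/µl.
- Supply each primer separately at 3.2 to 5 µM, allowing about 500 µl of each.
- Send firmly sealed 96-well PCR plates, usually one per direction in the same layout, with a sample sheet.

Before filling the plates, check whether the provider wants primer premixed or wells left empty for controls, as 96 samples leave no room. Their cleanup service is often worth the price for a full plate. Keep some of each product for repeats.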